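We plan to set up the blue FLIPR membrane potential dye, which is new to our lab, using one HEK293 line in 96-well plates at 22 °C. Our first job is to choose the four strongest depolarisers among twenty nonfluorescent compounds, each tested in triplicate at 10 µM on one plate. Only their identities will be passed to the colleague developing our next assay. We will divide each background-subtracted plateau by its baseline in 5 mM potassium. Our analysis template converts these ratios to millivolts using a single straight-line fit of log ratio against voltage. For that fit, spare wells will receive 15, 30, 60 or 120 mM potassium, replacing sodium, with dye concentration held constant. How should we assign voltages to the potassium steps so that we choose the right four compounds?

We could assign Nernst potentials, but we know they may be wrong. HEK293 cells are not perfect potassium electrodes, and their other conductances matter particularly at low potassium. We would also be assuming an intracellular potassium concentration, while replacing sodium changes a second gradient. So let's see whether those errors could change our four names.

Every compound goes through the same straight line, with estimated voltage equal to log ratio minus the intercept, divided by the slope. As long as the slope is positive, a larger ratio always gives a more depolarised voltage. Changing the assigned voltages shifts or stretches our scale, but cannot reorder the compounds. Since raising potassium depolarises these cells and increases the dye signal, we should get that positive slope.

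What if the real response bends or approaches saturation? Curvature would spoil the millivolt estimates while preserving the order. A ceiling could squeeze our strongest compounds together until noise decides between them, but no voltage assignment would separate them again, even one obtained by patch clamp.

We might also worry that the ratios themselves mislead us. The compounds are nonfluorescent, each well is normalised to its own baseline, and we have one cell line, plate, temperature and test concentration. Quenching or interaction with the dye remains conceivable, but nothing here points to it, and the potassium calibration could not correct it. Finally, our colleague receives only identities, so inaccurate millivolts cannot carry into the next assay.

Let's use the ordinary Nernst values, entering 58.6 mV times the base-ten logarithm of external potassium over an assumed internal 140 mM, and treating the voltages as nominal. We then take the four compounds with the highest triplicate means. With a positive slope, we can be mathematically certain that they are the same four we would choose directly from mean log ratios.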